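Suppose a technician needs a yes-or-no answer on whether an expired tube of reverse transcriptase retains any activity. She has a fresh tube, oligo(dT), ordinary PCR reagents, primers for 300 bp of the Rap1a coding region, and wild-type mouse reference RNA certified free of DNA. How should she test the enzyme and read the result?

Genomic carryover is the customary worry, but this RNA contains no DNA.

A subtler issue is that the simplest readout, a band, pools all related molecules of one size. On brain blots, secreted and full-length amyloid precursor protein overlap, inflating estimates of the secreted form. Rap1a has comparable doubles in its retrocopies, spliced messages reinserted in the genome, whose transcripts give normal-sized products even in knockouts. Validating a knockout therefore calls for a genome search and then digestion or sequencing.

Such overlap misleads only when the answer depends on which source made the signal. Retrocopy RNA may well contribute here, but it too must be reverse transcribed, so it demonstrates activity equally well.

Ordinary RT-PCR will do. She should set up equal amounts of RNA with old enzyme, fresh enzyme and no enzyme, amplify, and run a gel. Provided the fresh enzyme gives a band and the enzyme-free lane is blank, a 300 bp band from the old tube means it is active.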